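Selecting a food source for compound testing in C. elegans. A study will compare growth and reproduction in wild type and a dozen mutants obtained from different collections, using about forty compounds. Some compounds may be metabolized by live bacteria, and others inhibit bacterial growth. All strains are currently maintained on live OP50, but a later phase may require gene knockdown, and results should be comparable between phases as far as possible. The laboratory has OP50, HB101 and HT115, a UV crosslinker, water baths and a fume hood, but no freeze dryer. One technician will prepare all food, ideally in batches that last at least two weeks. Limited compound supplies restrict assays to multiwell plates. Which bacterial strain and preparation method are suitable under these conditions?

Use HT115 carrying the empty L4440 vector, killed with paraformaldehyde. This suppresses bacterial metabolism, makes growth inhibition irrelevant and keeps the diet consistent for later RNAi.

Grow and IPTG-induce cultures as you would for knockdown, then shake with 0.5% paraformaldehyde for one to two hours, handling it in the hood. Wash five times, concentrate in S medium and refrigerate in aliquots. Plate a sample of every batch to confirm killing, and feed at a fixed density, starting near 5 mg/mL wet weight. Compare fresh and two-week-old food in a pilot, expecting somewhat slower development than on live bacteria.

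Test knockdown now with identically treated unc-22 and dpy-13 clones, because fixation may weaken RNAi. If it does, deliver RNAi on live HT115 before transferring worms to killed food and compound, treating controls identically.

Killed OP50 is preferable if RNAi is unlikely, since it matches more published work. UV suits small batches but kills unevenly and can leave metabolism active, while heat-killed food supports growth poorly. HB101 adds a dietary change without enabling RNAi.

Because the mutants come from different collections, outcross them to your wild type or compare each with its own parent strain. Then check each line's development on OP50 and on live and killed HT115, since a background mutation can be nearly silent on OP50 yet severely slow growth on HT115. Start from bleached eggs, as even 1% OP50 can mask the defect. If a line lags only on HT115, test an independent allele to tell whether the gene or the background is responsible.

Before screening, keep all strains on live HT115 for two or three generations, then bleach to prevent bacterial carryover.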